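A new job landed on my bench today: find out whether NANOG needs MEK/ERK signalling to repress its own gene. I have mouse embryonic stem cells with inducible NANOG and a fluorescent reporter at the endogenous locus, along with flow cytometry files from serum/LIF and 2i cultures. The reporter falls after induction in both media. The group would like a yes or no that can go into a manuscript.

A quick answer of "ERK-independent" would mistake 2i for a medium in which ERK stays off. Phosphorylated ERK (pERK) vanishes for about four hours after feeding, but CHIR99021 brings it back from about eight, even without NANOG induction. PD0325901 alone in serum/LIF holds it down through 24 hours and should abolish autorepression, so that is my decisive condition.

First, I'll set up serum/LIF with no inhibitor, 1 µM PD, 3 µM CHIR, and both, plus our usual serum-free 2i. Everything gets at least two passages to adapt.

Next, I'll blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours after feeding, and later if the assay runs longer. PD and 2i samples will share a membrane. Results from other labs are mixed, and these timings come from one background, so I need to see them in our cells. If pERK returns, I'll titrate each drug with the other fixed until suppression lasts.

Each medium needs its own induced and uninduced pair, since baseline NANOG can be about twice as high in PD as in 2i. I'll read at 18 hours for tamoxifen activation or 48 for doxycycline. Repression is 1 − (induced/uninduced), using background-subtracted reporter medians from at least three biological replicates.

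I also have to confirm good induction everywhere, because weak inducers and Nanog-low cells barely autorepress anyway.

If repression disappears under sustained suppression and remains where pERK returns, I'll call it dependent, then cross-check without CHIR using 2 µM SU5402 or an Fgf4 or Fgfr2 deletion. I can claim independence only if repression survives suppression verified throughout.

Blaming residual ERK for the repression in 2i would still be an inference. To test it, I'll keep CHIR, remove the rebound with extra PD or an ERK inhibitor, and see whether repression goes too.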